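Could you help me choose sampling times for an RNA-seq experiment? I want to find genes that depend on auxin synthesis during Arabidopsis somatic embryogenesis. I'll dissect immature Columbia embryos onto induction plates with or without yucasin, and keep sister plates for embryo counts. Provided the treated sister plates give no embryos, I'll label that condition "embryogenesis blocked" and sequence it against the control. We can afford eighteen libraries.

Secure living material before choosing time points. These embryos all die when dissected straight onto yucasin, so your "blocked" libraries could simply profile dying tissue. With an initial day off the inhibitor, they survive well enough to assay.

Pilot three conditions from one batch: yucasin immediately, yucasin after one day on induction medium, and solvent throughout. Replate everything on day 1, then record survival at one week and when counting embryos. Leave any zero uninterpreted until survival is confirmed. If only immediate treatment kills, sequence delayed-treatment explants against age-matched controls, for example in triplicate on days 2, 4 and 7.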